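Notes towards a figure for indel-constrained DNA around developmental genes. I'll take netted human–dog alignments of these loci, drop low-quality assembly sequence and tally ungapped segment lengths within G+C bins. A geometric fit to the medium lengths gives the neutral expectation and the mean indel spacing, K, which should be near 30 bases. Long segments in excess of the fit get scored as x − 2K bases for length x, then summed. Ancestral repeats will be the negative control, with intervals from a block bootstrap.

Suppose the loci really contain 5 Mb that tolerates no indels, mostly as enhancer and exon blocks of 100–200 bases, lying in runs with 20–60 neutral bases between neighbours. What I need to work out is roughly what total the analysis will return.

The total should be roughly 4.5–4.7 Mb, close to the true 5 Mb.

The 2K deduction assumes that each segment has about 30 neutral bases at either end. Clustered blocks have shorter flanks, so could I be subtracting far too much? Take a typical 150-base block and a 40-base spacer. The chance that the spacer escapes indels is about exp(−40/30), or a quarter. In that case the neighbouring blocks merge into one segment, and the 40 neutral bases are counted as constrained. In the other three quarters of cases, the spacer is broken, leaving two flanks that total about 31 bases, against which I deduct 60.

The average gain is therefore about 10 bases per spacer and the average loss about 21. The net loss is around 10 bases per block, or 7%, and it barely changes across spacers of 20–60 bases. Blocks of this size also give segments well into the tail, where neutral ones are rare, so few will be missed. Clustering causes only a slight underestimate, and I can use x − 2K for the figure as planned.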